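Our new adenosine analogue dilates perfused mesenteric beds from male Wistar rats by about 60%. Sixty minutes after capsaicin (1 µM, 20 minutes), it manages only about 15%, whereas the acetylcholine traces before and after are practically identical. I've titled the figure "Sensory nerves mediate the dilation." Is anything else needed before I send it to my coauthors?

Change the title to "The dilation is capsaicin-sensitive." By sixty minutes, calcitonin gene-related peptide released by capsaicin can leave almost no stimulated endothelial nitric oxide (NO), with prostanoids propping up your acetylcholine traces.

Repeat the acetylcholine check in companion beds under 10 µM indomethacin and 70 mM KCl, which together expose the NO component. Then compare your analogue after capsaicin and vehicle at matched phenylephrine tone, with indomethacin plus 100 µM nitro-L-arginine given for at least 45 minutes. If capsaicin still reduces dilation with NO already blocked, you have support for nerves.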